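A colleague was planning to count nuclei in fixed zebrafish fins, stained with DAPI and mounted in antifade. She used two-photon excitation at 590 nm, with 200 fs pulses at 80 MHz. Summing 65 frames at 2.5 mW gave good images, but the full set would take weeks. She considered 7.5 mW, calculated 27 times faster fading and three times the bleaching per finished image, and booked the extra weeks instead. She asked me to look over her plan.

Her calculation assumes that bleaching follows power cubed and signal follows power squared. The cubic rule is not a safe default for DNA stains. For mounted DAPI under these conditions, expect a bleaching exponent b above 1 but no higher than 2, and a signal exponent s near 1.7.

For a power ratio r, fading speeds up by r^b, and bleaching at equal photon counts changes by r^(b−s). Tripling power should therefore give 3–9 times faster fading, as few as ten frames, and about 0.5–1.4 times the bleaching per image. She should budget for the upper end. Saturation can begin around 7 mW, and a merely fivefold signal gain could raise that figure to 1.8.

These estimates rest on thin evidence, so she should record decays on fresh fin fields at 2.5, 5 and 7.5 mW, correcting for laser drift. Dividing each fading rate per frame by its signal per frame gives the cost per photon. She can then take the fastest acceptable setting, confirm that nuclear counts and structure hold up at matched photon counts, and probably release most of her booking.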